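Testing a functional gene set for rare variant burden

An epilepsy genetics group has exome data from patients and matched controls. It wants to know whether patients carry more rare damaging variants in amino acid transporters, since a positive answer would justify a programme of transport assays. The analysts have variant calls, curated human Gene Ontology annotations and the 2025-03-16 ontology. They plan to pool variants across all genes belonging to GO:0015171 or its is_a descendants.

A burden test supports a claim about transport only if the pooled genes encode transporters. Membership rests on two assertions: that a gene has the annotated function, and that this function is a kind of amino acid transport. Evidence codes address only the first. An incorrect is_a link therefore admits false members under even the strictest evidence filter.

This release contains such a link, which places glutamate-gated ion channels (GO:0004970) below GO:0015171. These receptors bind glutamate but conduct inorganic ions. Humans have 18 ionotropic glutamate receptor genes, and several are established epilepsy genes. Their variants could produce a real association that is then wrongly credited to transport.

Prepare the set before examining any association results.

1. Export the root and all its is_a descendants, together with their definitions and directly annotated genes.
2. Read every term that contributes a gene. Require that its definition imply movement of an amino acid across a membrane, since binding or gating is insufficient. Follow any failing term back to the root to identify the incorrect link. This step deserves the most care.
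3. Define the allowed terms as the root and its descendants, minus every misplaced term and its descendants. Here, subtract the whole GO:0004970 branch.
4. Select genes whose direct annotations match an allowed term. Avoid previously propagated sets, which may have inherited the error. Retain any gene with independent, valid support for transport.
5. Summarize the selection by family, domain and other annotated functions. Investigate surprising groups, and verify that receptors such as GRIN2A have left while transporters such as SLC1A2 remain.

Screening for unusual proteins cannot replace these steps, because a large misplaced family may form its own cluster. One known faulty branch also says little about how frequent such faults are, so repeat the reading for each new class or release.

Finally, freeze the list, record the exclusions and run the burden test.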